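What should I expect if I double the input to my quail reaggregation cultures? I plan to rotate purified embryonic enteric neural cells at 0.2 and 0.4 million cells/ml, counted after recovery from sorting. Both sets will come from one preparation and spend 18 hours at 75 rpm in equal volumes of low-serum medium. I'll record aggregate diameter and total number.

Cell division might seem to complicate the prediction, but it is negligible over 18 hours in this medium.

The real question is whether extra material will be parcelled into units of the same size. Self-limiting growth doesn't ensure that, since crowding may launch so many clusters that they exhaust the supply early. These cells do make smaller, much more numerous aggregates in dense suspension, possibly for that reason.

That takes densities above about 0.5 million cells/ml, however. From roughly 0.17 to 0.5 million, diameter changes little, and both your cultures lie inside that range.

The straightforward expectation is thus the right one. With similar incorporation and packing, twice the cells should give about twice as many aggregates of about the same diameter. Keep both densities as they are, and size and count the aggregates in your normal way.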